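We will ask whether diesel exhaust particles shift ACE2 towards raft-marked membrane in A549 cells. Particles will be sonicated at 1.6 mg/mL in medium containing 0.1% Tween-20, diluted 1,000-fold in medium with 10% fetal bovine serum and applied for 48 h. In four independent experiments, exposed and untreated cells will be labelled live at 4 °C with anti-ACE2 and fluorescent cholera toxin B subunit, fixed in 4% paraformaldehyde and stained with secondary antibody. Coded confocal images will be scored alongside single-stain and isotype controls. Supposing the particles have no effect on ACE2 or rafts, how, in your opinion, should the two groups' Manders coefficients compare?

Because the comparison group is untreated, the dispersant is one difference besides the particles, and a detergent could disturb rafts. The dilution, however, leaves 0.0001% Tween-20, roughly 1 µM. That is some fifty times below its critical micelle concentration, in serum whose proteins bind detergent and whose esterases can degrade it. Appreciable membrane disturbance would probably need tens of times more, so this is an unlikely source of a shift.

The imaging method deserves a closer look. Colocalisation was developed for nearly transparent cells, and assumes that light passes freely and that probes bind only their targets. Soot is black and adsorbs proteins, so it could shadow both channels or collect both probes and create false overlap. To move a coefficient substantially, it would have to obscure much of the membrane or carry a sizeable share of the fluorescence. At 1.6 µg/mL, an ordinary medium depth supplies roughly 0.5 µg/cm² at most, enough for scattered specks. After 48 h these will be coated with serum protein, and many will have been washed away or internalised beyond the reach of cold surface labelling. Any remaining antibody binding would show in exposed isotype controls.

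The method also assumes a signal clearly above background, and ordinary A549 cells express little ACE2. Weak staining would make the coefficients noisy and dependent on threshold, while clustering by pentameric toxin and limited optical resolution can raise the apparent overlap. These effects apply to both groups, so they limit the meaning of the absolute value without creating a difference.

The two groups' Manders coefficients should therefore be about the same, within the variation between experiments, and need not be near zero. The most relevant one is the fraction of ACE2 signal overlapping cholera toxin B, calculated with the same threshold rule throughout and with ACE2 staining confirmed to exceed the isotype background.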